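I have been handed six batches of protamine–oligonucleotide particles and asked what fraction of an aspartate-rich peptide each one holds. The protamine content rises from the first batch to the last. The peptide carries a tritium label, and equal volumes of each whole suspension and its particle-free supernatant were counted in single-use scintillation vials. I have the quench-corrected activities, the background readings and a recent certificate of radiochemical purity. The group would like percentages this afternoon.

Could the varying protamine distort these readings? It could in reversed-phase HPLC, where an acidic peptide may linger and appear in the next injection, particularly when protamine is scarce. That would call for adding protamine to standards and supernatants alike. These samples were counted in their own vials, though, with no column or shared flow path to hold peptide back. I can use the data as they are. I will subtract background, calculate loading (%) as 100 × (1 − supernatant activity / whole-suspension activity), and send the six values.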